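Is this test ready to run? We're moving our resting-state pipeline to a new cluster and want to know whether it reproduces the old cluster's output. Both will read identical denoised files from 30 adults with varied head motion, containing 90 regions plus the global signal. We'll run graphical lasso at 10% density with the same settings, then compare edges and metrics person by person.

Best answer: A nuisance signal inside a penalised model does catch the eye, since the penalty may prevent it from being properly adjusted for. In sparse graphs, at about 5–25% density, a global node leaves metrics as dependent on motion as ever, whereas regressing the signal out first reduces the dependence.

For that to mislead you, though, motion has to differ across the things being compared. You are comparing each file with itself on two computers. Your metrics may well contain motion effects, but a faithful installation will reproduce those along with everything else.

Run it as written, global node included. Set a numerical tolerance beforehand, compare each person's precision matrices, edge lists and metrics, and trace any discrepancy to the software or its numerical behaviour.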